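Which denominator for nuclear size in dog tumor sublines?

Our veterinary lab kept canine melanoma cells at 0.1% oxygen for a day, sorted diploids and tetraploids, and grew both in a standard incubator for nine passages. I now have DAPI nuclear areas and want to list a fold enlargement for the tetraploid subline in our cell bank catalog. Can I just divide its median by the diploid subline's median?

Best answer: Your diploids spent that day at 0.1% oxygen too. Cells sorted as diploid after severe hypoxia can develop enlarged nuclei over later passages, approaching their tetraploid siblings, while never-hypoxic diploids stay unchanged. Your ratio could be near one even if both sublines have enlarged considerably.

Take your denominator from diploids sorted out of an unexposed culture and carried to passage nine. Unexposed parental cells are the fallback. For each nucleus in both sublines, calculate log2(area / reference median). Catalog each median ratio and the proportion above the reference's 95th percentile. For scale, twice the volume at the same shape gives about 1.6 times the area.

Before labeling any vial diploid, check that passage by DNA cytometry or chromosome counts. If you saved early images, use them to see which subline moved, and review sort purity, since stray tetraploids could have taken over.

Evidence for this drift comes from a single Ewing sarcoma line. To learn whether dog melanoma does it, follow fresh, independent sorts from exposed and unexposed cultures every few passages.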